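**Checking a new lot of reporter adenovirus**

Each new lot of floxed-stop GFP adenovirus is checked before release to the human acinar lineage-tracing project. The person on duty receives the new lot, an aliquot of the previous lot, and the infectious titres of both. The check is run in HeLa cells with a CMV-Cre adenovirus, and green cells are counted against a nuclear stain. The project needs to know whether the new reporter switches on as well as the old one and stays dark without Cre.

Use ordinary warm transduction for this check. Overnight exposure at 4°C is useful when fresh acinar cells receive Amylase-Cre, because they lose amylase promoter activity at 37°C while the vectors are being delivered. Here Cre comes from a constitutive promoter in an established line, so there is no fading activity to preserve.

1. Seed equal numbers of cells the day before, because differences in density change the effective dose.
2. Calculate each stock volume as the chosen multiplicity × cell number ÷ infectious titre. Use matching, non-saturating doses for the two lots so that a weak lot will show.
3. Give each reporter lot with and without CMV-Cre. The paired wells separate true activation from leakiness.
4. Incubate overnight at 37°C and replace the medium. Warmth lets entry and expression proceed together.
5. Count GFP-positive cells per nucleus after two to three days, setting the threshold on untreated cells to exclude autofluorescence.
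6. Release the lot if activation and background match the previous one. Acinar specificity depends on the Cre driver and must be checked separately in primary tissue.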